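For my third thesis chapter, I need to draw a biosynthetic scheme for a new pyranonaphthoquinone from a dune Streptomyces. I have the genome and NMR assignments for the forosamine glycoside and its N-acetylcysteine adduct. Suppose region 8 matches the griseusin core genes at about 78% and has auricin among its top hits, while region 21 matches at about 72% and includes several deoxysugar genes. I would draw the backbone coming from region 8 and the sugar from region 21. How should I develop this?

Try a scheme with one cluster before dividing the work between two. In Streptomyces sp. CA-256286, the cluster that builds the griseusin backbone scores below its competitor on every reference gene, and only the competitor has auricin among its top hits. The weaker match also carries the forosamine gene homologs. A split scheme like yours would be wrong there, possibly because core-gene similarity reflects ancestry more than final structure.

1. Keep both regions as candidates, without letting a few points of identity choose between them.

2. Search the entire genome by tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS, the characterized forosamine enzymes of the spinosyn pathway. Note where the best hits gather.

3. Look there for a ketosynthase, a chain length factor and an acyl carrier protein. If only region 21 holds this minimal PKS together with the sugar genes, propose that it makes the whole molecule. This choice shapes the entire scheme, though it remains a hypothesis until tested.

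4. Leave the N-acetylcysteine adduct out of the assignment. It likely comes from general detoxification by mycothiol, whose genes can lie elsewhere, even within the competing region.

5. Measure both ketosynthase transcripts by RT-qPCR in matched cultures that do and do not make the compound. Experience is mixed across labs, so your own strain needs this check. A region that alone rises with the product is its likely origin.

6. For confirmation, inactivate that region's ketosynthase or chain length factor. Under producing conditions, look for loss of the compound and its return on complementation.

If the search singles out region 21, draft the figure with both backbone and sugar coming from it. Caption it as a proposed pathway with sugar steps inferred from homology, and take region 21 to the bench first.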